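A veterinary microbiologist would naturally assume that a well-grown culture making no detectable hydrogen sulfide by the standard third day cannot make it. Yet some Campylobacter fetus isolates turn the indicator strip black only by day five, and the earlier reading assigns them to the wrong type.

Behavioural researchers can misjudge rats similarly. Some consume nicotine readily but single out the lever delivering it only later, when more presses are required, perhaps because cheap doses reward indiscriminate pressing. Early selection rejects them. Both tests allow only the time that quick responders need, and report the remainder as unable.

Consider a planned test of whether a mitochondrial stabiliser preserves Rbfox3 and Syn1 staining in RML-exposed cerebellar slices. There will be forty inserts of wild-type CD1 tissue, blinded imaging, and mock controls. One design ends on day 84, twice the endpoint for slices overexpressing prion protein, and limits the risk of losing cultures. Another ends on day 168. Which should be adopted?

Day 84 is an allowance derived from a faster system, and even a generous allowance can expire during a long lag. The untreated slices would then be like the pale strip or the rejected rat, classed as unaffected while still on their way. With no injury to reduce, the stabiliser could show no benefit.

Adopt the second design. Although prion load stops climbing near day 77, these slices show neuronal and synaptic loss only from about day 140, broadly as mice do. Sound cultures last 168 days, and a backup batch covers the risk of failure. Assign most inserts to days 140 and 168, with the primary comparison on the last. Treat the result as inconclusive unless untreated infected slices stain less than age-matched mocks.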